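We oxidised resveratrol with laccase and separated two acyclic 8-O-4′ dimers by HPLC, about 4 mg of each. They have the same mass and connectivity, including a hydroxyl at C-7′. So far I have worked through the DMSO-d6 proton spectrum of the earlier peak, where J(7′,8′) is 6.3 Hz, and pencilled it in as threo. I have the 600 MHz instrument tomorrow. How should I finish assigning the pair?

The natural first move is to match that coupling to the neolignan ranges of 7–9 Hz for threo and 3–4 Hz for erythro. For your compounds in DMSO-d6, however, expect both isomers at about 6.3–6.4 Hz, so your earlier peak could equally be erythro. ROE correlations will not separate them either. The likely, though unproven, reason is averaging by rotation about the C-7′–C-8′ bond. Spend most of tomorrow on the carbons.

1. Acquire carbon spectra of both isomers in DMSO-d6 at the same temperature and concentration, with the same referencing. You must resolve a few tenths of a ppm.

2. Identify C-7′ and C-8′ in each sample through HSQC and HMBC. Do not borrow the peak order from a related ether, in which it is reversed.

3. Provisionally call the isomer with both carbons further downfield threo. The gap is usually about 0.5–1 ppm. Look for threo near 76.1 ppm for C-7′ and 84.0–84.1 ppm for C-8′, and for erythro at 75.6–75.7 and 83.1–83.7 ppm.

4. Because those gaps are small, recover both samples and record proton spectra in acetone-d6. Expect roughly 7.0 Hz for threo and 5.8 Hz for erythro. Measure the H-8′ doublet, as H-7′ may carry an extra 4.5–5 Hz splitting from the hydroxyl.

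5. Accept the assignment if the isomer with the downfield carbons also has the larger coupling in acetone. If they disagree, or you lose one sample, report it as tentative.

Keep every literature comparison within one solvent. In acetone, the erythro carbons move to about 77.3 and 84.9 ppm, which would look like threo against a DMSO table.

This gives you relative configuration only. The approach rests on agreement with earlier NMR assignments rather than crystal structures, and the acetone check has little evidence behind it, so run an authenticated pair alongside yours if you can get one.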